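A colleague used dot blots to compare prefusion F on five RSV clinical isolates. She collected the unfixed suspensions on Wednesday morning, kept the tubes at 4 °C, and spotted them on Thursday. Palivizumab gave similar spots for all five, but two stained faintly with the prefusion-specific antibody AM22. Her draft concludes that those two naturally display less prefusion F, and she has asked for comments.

The blot describes the viruses after a day of refrigeration, which may differ from how they started. Many clinical isolates deteriorate faster at 4 °C than at 20 °C. Sensitive ones can lose much of their AM22 binding while palivizumab, which detects either conformation, shows equal loading. Her two faint isolates may simply tolerate cold poorly.

She should repeat the blot with fresh suspensions, spotting promptly and keeping any unavoidable wait short and at a controlled 20 °C. Some prefusion F is lost even there, and ice is not a proven alternative.

Because the conformational evidence is too sparse to predict any particular isolate, she should also split each suspension between the two temperatures and spot triplicates for each antibody at zero, 12 and 24 hours, plus her usual delay. With background removed, she should compute AM22/(AM22 + palivizumab) and divide by the starting value to follow retention.

A gap in the unnormalized ratio at time zero would support her conclusion. A gap that opens only during storage points to handling.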